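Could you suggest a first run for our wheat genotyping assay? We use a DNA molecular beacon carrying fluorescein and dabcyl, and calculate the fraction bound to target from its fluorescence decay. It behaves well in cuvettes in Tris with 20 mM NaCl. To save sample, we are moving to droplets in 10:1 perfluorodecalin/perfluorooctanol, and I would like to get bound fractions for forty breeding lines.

Bring every aqueous feed, including the wheat samples, to 150 mM NaCl first. In this carrier, low salt can alter a hairpin's decay and so bias your bound fractions, however well it behaves in a cuvette. The oil–water interface is implicated, although the mechanism is unsettled.

Next, record free and fully hybridised beacon in both formats in the new buffer, and compare lifetimes and amplitudes. The 150 mM figure rests on a single hairpin system, so keep raising salt in both if they differ. Run the breeding lines once they agree.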